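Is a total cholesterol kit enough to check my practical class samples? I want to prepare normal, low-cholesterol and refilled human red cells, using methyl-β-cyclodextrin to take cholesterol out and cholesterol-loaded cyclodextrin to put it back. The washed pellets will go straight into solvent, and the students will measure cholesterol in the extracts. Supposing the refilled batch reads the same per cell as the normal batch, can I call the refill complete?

You can. A normal reading misleads when someone needs the living cells to deform normally again, since add-back can replace all the cholesterol while the cholesterol-enriched rim domains stay absent and filtration stays poor. Your pellets are going into solvent, so only the amount of cholesterol matters, and that is exactly what a bulk kit measures. Wash away the loaded cyclodextrin, extract equal numbers of cells, and read them against a standard curve. If the refilled batch matches the normal one, label it "cholesterol content restored" and give it to the class.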